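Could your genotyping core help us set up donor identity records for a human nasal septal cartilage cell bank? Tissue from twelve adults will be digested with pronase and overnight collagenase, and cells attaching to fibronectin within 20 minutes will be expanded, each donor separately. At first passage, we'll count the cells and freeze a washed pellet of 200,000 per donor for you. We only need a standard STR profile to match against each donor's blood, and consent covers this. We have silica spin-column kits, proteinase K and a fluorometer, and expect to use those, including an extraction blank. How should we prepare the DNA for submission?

A diploid human cell contains about 6 picograms of DNA, so 200,000 cells hold roughly 1.2 micrograms. An STR reaction needs around a nanogram. Even poor recovery would leave a large excess, and the pellet is comfortably within the capacity of a standard silica column.

Cartilage makes me think about matrix, because abundant proteoglycans can hinder extraction and inhibit PCR. Here, however, the tissue has been digested with pronase and collagenase, and the cells have been selected by attachment, expanded and washed. What reaches the column is an ordinary cultured-cell pellet. Any remaining matrix or digestion enzyme should be dealt with by proteinase K and the column washes, so I see no reason for a specialized cartilage extraction or extra cleanup.

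Could the culture differ from the donor's blood? Fibronectin adhesion selects a subset of cells, but they carry the same inherited STR alleles, and first passage leaves little opportunity for changes that would obscure a match. Bovine serum, if used, should not produce a profile with human-specific primers. Donors are grown separately, and a swap or substantial mixture is what the comparison with blood is designed to reveal. The extraction blank covers contamination from reagents. Residual RNA doesn't call for an added step either, because a double-stranded DNA fluorescence assay is largely insensitive to it and it won't interfere with typing.

The planned method is suitable as it stands. I would resuspend each thawed pellet in PBS, follow the kit's cultured-cell protocol with proteinase K, and carry the blank through alongside. Elute in about 50 to 100 microliters of Tris or low-EDTA buffer, measure the concentration on the fluorometer, and dilute an aliquot to the concentration on the submission form. Then send the twelve donor-coded samples and the blank, together with the corresponding blood DNA or existing blood profiles, for standard STR typing.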